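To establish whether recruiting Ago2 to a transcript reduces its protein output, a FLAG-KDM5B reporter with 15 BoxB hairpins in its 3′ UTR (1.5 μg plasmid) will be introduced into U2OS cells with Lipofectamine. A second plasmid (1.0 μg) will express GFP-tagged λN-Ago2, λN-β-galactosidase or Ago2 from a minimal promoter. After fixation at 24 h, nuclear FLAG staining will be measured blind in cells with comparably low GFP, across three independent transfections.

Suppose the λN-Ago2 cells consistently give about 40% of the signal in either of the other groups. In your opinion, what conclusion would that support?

The design rests on λN binding the BoxB hairpins, which brings its fusion partner to the reporter's 3′ UTR. KDM5B is a nuclear protein, so nuclear FLAG staining is a suitable measure of how much product has accumulated by 24 h.

One might wonder whether adding Ago2 to the cell's own supply lowers protein production generally, for example by disturbing the microRNA machinery. To explain this result, that effect would have to remove about 60% of the signal in λN-Ago2 cells while sparing cells expressing Ago2 without λN. Yet both groups carry extra Ago2, and selecting comparably low GFP keeps the amounts modest and similar. Moreover, untethered Ago2 gives about the same signal as λN-β-galactosidase, so extra Ago2 at this level has no appreciable effect by itself. General suppression does not account for the difference.

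The β-galactosidase group also shows that expressing λN and loading a bulky protein onto the hairpins is insufficient to produce the drop. The signal falls only when Ago2 and the means of recruiting it are combined. All groups receive the same reporter and plasmid amounts, scoring is blind, and consistency across three independent transfections makes chance differences in uptake an unlikely cause. Those transfections are the replicates to use when reporting the effect and its uncertainty.

Accumulated protein reflects both translation and mRNA lifetime, so the reduction could arise through translational repression, transcript decay or both. Any of these answers the question as posed.

In my opinion, the result supports the conclusion that recruiting Ago2 to this transcript reduces its protein output, by about 60% at 24 h in U2OS cells.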